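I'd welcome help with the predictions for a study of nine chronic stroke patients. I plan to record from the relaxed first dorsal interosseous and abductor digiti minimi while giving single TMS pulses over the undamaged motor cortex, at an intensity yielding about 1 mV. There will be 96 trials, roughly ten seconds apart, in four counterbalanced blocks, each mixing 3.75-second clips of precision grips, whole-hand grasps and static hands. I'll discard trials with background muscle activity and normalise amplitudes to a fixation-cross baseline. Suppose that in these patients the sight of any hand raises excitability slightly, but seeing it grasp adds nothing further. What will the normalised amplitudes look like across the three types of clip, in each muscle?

It helps to trace the signal from screen to ratio. Seeing a hand slightly raises excitability in the motor system, the pulse samples that state, and the resulting volley travels down the crossed corticospinal tract to the opposite hand. Since you are stimulating the undamaged hemisphere, you will record from the non-paretic hand, and the signal doesn't have to pass through the lesion. A response of about 1 mV normally sits on the rising part of the recruitment curve, leaving room for facilitation. If that intensity is set for the first dorsal interosseous, the abductor digiti minimi may give smaller responses, but dividing each muscle by its own baseline accounts for the difference in scale.

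One place the effect could be distorted is between trials, through carryover or drift. Ten seconds between single pulses leaves little carryover, and mixing clips within counterbalanced blocks spreads slow drift across all three types. Drift relative to a separately recorded baseline could shift all the ratios together, so sample the fixation cross throughout the session if you can, but it would not create a grasp-specific pattern. Rejecting trials with background activity removes facilitation from actual contraction while retaining the subthreshold change you want.

The last place it could be lost is normalisation. Dividing by responses to a static hand would cancel a general hand effect, but your fixation cross contains no hand, so the increase survives in all three conditions.

You should therefore expect a flat profile slightly above 1 in both muscles, perhaps 1.05 to 1.15 as a rough illustration, with precision grip, whole-hand grasp and static hand about equal. There should be no precision-grip advantage in the first dorsal interosseous, no whole-hand advantage in the abductor digiti minimi, and no muscle-by-clip interaction. Grasp-to-static ratios will be about 1. With nine patients and at most 32 trials per clip type, the small shared rise may not reach significance.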